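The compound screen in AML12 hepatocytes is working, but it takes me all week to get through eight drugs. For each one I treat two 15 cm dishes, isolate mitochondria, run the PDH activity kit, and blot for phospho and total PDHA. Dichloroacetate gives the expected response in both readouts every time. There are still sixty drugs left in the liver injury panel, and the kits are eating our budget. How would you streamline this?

I'd drop the mitochondrial isolation, screen by phospho-Ser293 in whole-cell lysates, and save the kits for hits and drugs that raise oxidants, as many liver toxicants do. Oxidation of PDH's DLAT subunit can lower activity while phosphorylation holds steady or falls, which your dichloroacetate (DCA) control doesn't test.

- Grow cells in 12-well plates and treat duplicate wells at your current dose and time. Include vehicle and DCA on every plate, which fits sixty drugs on twelve plates.
- Rinse with cold PBS, lyse directly in about 100 µl of SDS sample buffer with phosphatase inhibitors, and heat promptly.
- Load 10 to 15 µl on 26-well gels. Detect phospho and total PDHA together by two-colour fluorescence, using antibodies from different hosts. Taking the ratio lets you skip protein assays.
- Run a parallel viability plate, since these drugs may change PDH simply by killing cells. Add CellROX to flag oxidants.
- Repeat on another day, then take reproducible hits through a dose response and the activity kit. Assay flagged drugs at one dose whatever their blot shows, extracting without reductants, which could erase the inhibition.

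First, run your eight completed drugs this way to check that you get the same answers. Evidence for the oxidation effect is mixed, so also compare blot and activity in your cells after 400 µM peroxide for an hour. After that, expect roughly a week per pass. If more panels are coming, a 96-well in-cell western is faster still, provided the antibodies are specific and DCA separates cleanly from vehicle.

This screen will still miss other drugs that inhibit PDH without changing phosphorylation, such as by damaging its lipoyl groups, so run the kit on any strong mechanistic suspects too.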